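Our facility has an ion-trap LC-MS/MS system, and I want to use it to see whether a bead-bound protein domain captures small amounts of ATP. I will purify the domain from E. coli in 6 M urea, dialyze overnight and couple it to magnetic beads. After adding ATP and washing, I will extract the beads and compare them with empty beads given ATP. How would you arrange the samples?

Add coated beads that never receive ATP, and wash and extract them identically. Empty beads cannot reveal nucleotide that accompanies your domain. In Synechocystis PspA, ATP and ADP traces can appear after urea purification and dialysis with none added, so check your domain too.

Also put buffer-only tubes among the treated samples during both extraction and injection. If they show peaks, clean up the assay and repeat. Once they are clean, account for any nucleotide on the untreated coated beads, per mole of protein, and judge capture by the gain beyond both bead controls.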